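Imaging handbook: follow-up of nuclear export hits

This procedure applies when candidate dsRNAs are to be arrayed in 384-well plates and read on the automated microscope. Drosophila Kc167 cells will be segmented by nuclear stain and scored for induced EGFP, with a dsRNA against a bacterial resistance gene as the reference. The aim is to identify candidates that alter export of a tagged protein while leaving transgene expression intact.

1. Validate the reference if this assay lacks such a record. Control dsRNA can lower the EGFP-positive fraction in induced fly cells at around 100 nM. Whatever the instrument, candidates matching a lowered reference are lowered too.
2. Plate untreated, buffer-only, reference and unrelated dsRNA wells together, to separate reagent effects from treatment effects. The unrelated dsRNA must lack predicted off-targets. Match preparation, screening dose and induction.
3. Image three independent runs, scoring positive fraction and per-cell brightness, because cells can dim yet remain positive.
4. Keep the reference if both dsRNAs are comfortably within tolerance of untreated wells, since nothing needs correcting.
5. If both fall similarly, try less dsRNA and retain a dose-matched baseline, which protects real hits. Review handling if buffer wells also fall.
6. If the reference alone falls, replace it, a remedy already in use though unverified by direct comparison. Select a dsRNA without predicted 19-nucleotide host transcript matches, and repeat both EGFP and export imaging for retained candidates against it.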